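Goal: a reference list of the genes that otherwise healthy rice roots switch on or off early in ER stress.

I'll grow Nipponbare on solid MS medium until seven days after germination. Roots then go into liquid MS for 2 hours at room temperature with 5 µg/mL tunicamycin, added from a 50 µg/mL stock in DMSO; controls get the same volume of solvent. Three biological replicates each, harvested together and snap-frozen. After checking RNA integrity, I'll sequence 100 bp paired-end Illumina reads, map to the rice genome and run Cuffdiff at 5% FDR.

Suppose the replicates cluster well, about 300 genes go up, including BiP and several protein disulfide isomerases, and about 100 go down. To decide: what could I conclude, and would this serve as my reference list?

I could conclude that tunicamycin triggered the unfolded protein response in these roots, but this would not serve as my reference list for otherwise healthy roots.

The trouble is the solvent dose. Getting 5 µg/mL from a 50 µg/mL stock is a tenfold dilution, so both groups sit in 10% DMSO, roughly 1.4 M. That is about a hundred times the usual 0.1%. Two hours at this concentration will impose a substantial osmotic shock, disturb membranes and alter the expression of many genes.

Would the matched control cancel that out? It would remove effects that simply add to the tunicamycin response, but that is an unsafe assumption at this dose. Genes already strongly induced or repressed by DMSO may have little room to respond, while others may respond only to the combined stresses. DMSO could also change drug uptake, protein synthesis and folding. BiP and the disulfide isomerases confirm ER stress, and tight clustering shows reproducibility, but neither tells me which of the remaining genes would respond in healthy roots, or which I have missed.

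I'll make a 5 mg/mL stock and dilute it 1:1,000, giving the same tunicamycin dose in 0.1% DMSO, with matched solvent controls. The 2-hour treatment, three replicates and analysis can stay. After confirming BiP induction by qPCR, I'll sequence those samples and build the reference list from them.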